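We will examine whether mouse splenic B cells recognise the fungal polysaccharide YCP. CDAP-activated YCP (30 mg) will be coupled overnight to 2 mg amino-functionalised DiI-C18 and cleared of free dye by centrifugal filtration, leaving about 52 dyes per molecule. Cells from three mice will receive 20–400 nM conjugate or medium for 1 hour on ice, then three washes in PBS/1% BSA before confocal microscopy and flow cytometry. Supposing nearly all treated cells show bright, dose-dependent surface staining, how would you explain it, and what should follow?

The first thing to consider is what the label does to the polysaccharide. DiI-C18 is a membrane stain whose two long alkyl chains insert into lipid bilayers. With about 52 dyes per molecule, your YCP carries roughly a hundred such chains. Even if many are buried in dye clusters, a few exposed anchors could hold it firmly on any cell. Ice suppresses endocytosis but does not prevent insertion, and BSA washes are unlikely to extract a polymer anchored at several points. The medium control measures only autofluorescence, so it cannot reveal this.

Unconjugated dye could add to the signal, because DiI aggregates and associates with hydrophobic material, letting it survive centrifugal filtration. Your doses carry roughly 1–20 µM dye, comparable to deliberate membrane labelling, so a small free fraction could be visible. However, perfect purification would still leave the anchoring problem.

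Staining of nearly all cells also argues against recognition through clonally distributed B cell receptors. A shared innate receptor remains possible, but insertion predicts the same bright, dose-dependent rim without one.

I would therefore attribute the staining mainly to DiI anchoring the conjugate in the membrane, leaving recognition of YCP untested. Relabel YCP sparingly with a hydrophilic dye such as Alexa Fluor 488, then look for saturable binding that is displaced by excess unlabelled YCP but not by an unrelated polysaccharide. To confirm the artefact, test a similarly sized dextran with the same DiI loading, which I would expect to stain comparably. Pursue candidate receptors only if specific binding survives the change of label.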